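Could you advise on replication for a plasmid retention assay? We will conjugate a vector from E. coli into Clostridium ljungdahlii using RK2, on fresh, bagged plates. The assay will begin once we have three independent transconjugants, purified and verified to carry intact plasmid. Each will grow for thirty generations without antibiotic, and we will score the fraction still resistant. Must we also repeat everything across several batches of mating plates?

Plate batches differ in moisture, and that can matter whenever cells must touch to exchange DNA, probably because drier agar keeps them pressed together. Your fresh, bagged plates may well give fewer transconjugants. If you were reporting transfer frequency, they would affect your answer.

Your measurement, though, starts from verified clones already in hand. Moisture can change how readily you obtain them, but the number obtained appears nowhere in the retention calculation. Later loss depends on how the plasmid replicates, segregates and burdens its host.

You therefore don't need mating-plate batch as a factor. Treat the three clones as biological replicates, passage them identically, and compare each one's resistant fraction at the start and after thirty generations.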